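Two surface proteins, CD25 and CD127, help immunologists separate conventional T cells from the regulatory cells that restrain them. In blood, carrying both usually means conventional. In breast tumours such cells can look regulatory, possibly because they are changing type. Keeping the blood rule there makes the two lineages seem more closely related.

The wider point is that a rule of identity can expire when its surroundings change. Take a job from skin biology.

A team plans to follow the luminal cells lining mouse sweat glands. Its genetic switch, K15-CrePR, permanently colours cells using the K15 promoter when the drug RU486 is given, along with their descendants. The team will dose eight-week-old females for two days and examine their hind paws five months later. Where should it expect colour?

Again, a single rule decides who belongs, and in a different biological state it may enrol strangers. The promoter is the sorting rule, and the adult gland is the tumour. Colour may well appear in both the lining and the muscle-like myoepithelial cells around it, suggesting that one begot the other. Immunologists can set their ambiguous cells aside, but here those cells would be the very result.

This promoter appears to become less choosy as glands mature, so even a brief adult dose can colour both layers directly. The better plan is to dose on days 5–9 after birth and let the mice age afterwards. Results vary from lab to lab, so the team should try both ages in a pilot. At day 22, stains for each layer should show early-induced colour almost wholly in the lining before the long wait begins.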